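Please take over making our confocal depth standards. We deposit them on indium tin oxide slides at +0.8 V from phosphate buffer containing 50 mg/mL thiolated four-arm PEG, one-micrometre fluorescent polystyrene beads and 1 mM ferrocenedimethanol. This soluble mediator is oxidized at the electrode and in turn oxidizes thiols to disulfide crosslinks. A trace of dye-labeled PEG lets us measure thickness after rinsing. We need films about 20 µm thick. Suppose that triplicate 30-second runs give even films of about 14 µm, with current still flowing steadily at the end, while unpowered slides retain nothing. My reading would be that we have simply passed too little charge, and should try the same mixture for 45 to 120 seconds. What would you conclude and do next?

Your reading holds if the film can keep growing at its outer face, so I would trace how oxidation gets there. The mediator is oxidized at the slide, diffuses outward, oxidizes thiols and is then free to go round again. An insulating deposit could stop that cycle, but a gel made from 5% PEG is mostly water and should pass such a small molecule easily. The steady current agrees with that.

Current alone does not prove growth, since the mediator could be carrying charge into solution without forming gel. However, it can diffuse on the order of a hundred micrometres in 30 seconds, and fresh thiolated PEG lies just beyond the film. As thiols inside are consumed, more oxidized mediator should survive to reach it. I see no reason for a ceiling between 14 and 20 µm. The bare unpowered slides also argue against adsorption or air oxidation as the source of the film.

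The beads move far more slowly. Polystyrene of that size settles negligibly in two minutes and wanders only a few micrometres during a run. The network forms from polymer already surrounding the beads, with a mesh much smaller than they are, so it should trap them rather than push them ahead. A slightly longer run should not change that.

Rinsing then removes mediator, loose beads and unattached PEG, and may let the gel swell. Because you measure thickness afterwards, your 14 µm already includes that change and any loss of weakly attached material. Even films in triplicate give no hint of tearing or peeling.

That leaves the time needed. Growth proportional to time would reach 20 µm at about 43 seconds, while growth with the square root of time would take about 61 seconds. Your range leaves room for slower growth still.

I am fairly confident that you have simply passed too little charge. I will keep the mixture and potential unchanged, run 45, 60, 90 and 120 seconds, and adopt the time that gives 20 µm, probably close to a minute.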